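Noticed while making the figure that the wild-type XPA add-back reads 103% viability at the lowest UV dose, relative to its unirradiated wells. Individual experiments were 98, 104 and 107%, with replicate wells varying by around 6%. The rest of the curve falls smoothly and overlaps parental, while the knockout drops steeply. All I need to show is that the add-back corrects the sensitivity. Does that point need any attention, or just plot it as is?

Plot it as is. A mean of 103% from experiments reading 98, 104 and 107% is indistinguishable from 100% with that much well-to-well variation. When a dose kills almost no repair-proficient cells, you are dividing one noisy measurement by another of about the same size, so values will often land slightly above 100%.

Don't cap or renormalize the point. Let the y-axis extend far enough to show the individual experiments along with their mean and SD, which here is 103 ± 4.6%. In the legend, state that viability is relative to each line's own unirradiated wells and that n is three independent experiments. The point needs no comment in the text.

Your conclusion rests on the add-back overlapping parental across the curve while the knockout drops steeply, so you can write that re-expression of wild-type XPA restored UV resistance to parental levels.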